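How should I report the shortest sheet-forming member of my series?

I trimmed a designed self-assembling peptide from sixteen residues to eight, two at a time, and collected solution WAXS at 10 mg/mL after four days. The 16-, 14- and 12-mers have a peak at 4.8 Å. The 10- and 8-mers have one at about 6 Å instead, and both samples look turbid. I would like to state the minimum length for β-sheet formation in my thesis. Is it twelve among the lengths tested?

Most people would draw the cutoff where the 4.8 Å peak disappears, but that can overestimate the minimum length. Your data show a packing change between twelve and ten residues. Both shorter peptides could still be β-sheet fibrils, with an oblique lattice that produces no strand-spacing peak. Their 6 Å feature may be lamination, meaning sheet stacking, which need not fall within 8–12 Å.

Set the cutoff using infrared spectra and imaging. Exchange out trifluoroacetate, then record the amide I region of all five peptides in D₂O at 10 mg/mL on day four. Keep acidity and counterion consistent with the WAXS samples. Find the shortest peptide with a strong, sharp band close to 1620 cm⁻¹, and confirm its fibrils by cryo-EM and small-angle scattering. If the 8-mer passes, you have not reached the minimum yet.

Meanwhile, avoid writing "no detectable β-sheet order." Say that the short peptides pack differently and may still contain sheets. A 6 Å peak cannot prove that they do, and lamination remains a hypothesis until checked with aligned specimens.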